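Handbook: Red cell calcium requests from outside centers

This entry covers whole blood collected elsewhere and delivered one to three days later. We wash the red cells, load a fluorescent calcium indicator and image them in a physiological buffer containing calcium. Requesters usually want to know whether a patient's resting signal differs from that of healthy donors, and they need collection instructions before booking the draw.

The assay buffer resupplies calcium, so preserving the cells in transit matters more than preserving plasma calcium. Room-temperature heparin or EDTA leaves them depleted and leaky, biasing readings upward.

1. **Require full citrate-phosphate-dextrose-adenine (CPDA) tubes, promptly cooled and transported at 4°C.** Fuel and cold provide the main protection. Plain citrate supplies no glucose.
2. Separate tubes from cold packs, because freezing ruptures cells.
3. Include identically treated healthy blood to reveal shipment problems.
4. Wash and load with glucose and calcium. Fix the reading time on a measured plateau, because calcium can initially overshoot.
5. Calculate percent hemolysis as 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin, since lysis can conceal abnormal cells.
6. Validate beforehand, especially for cold-sensitive disorders, because evidence is thin and other laboratories' findings are mixed. Divide patient and control readings after 24, 48 and 72 hours of intermittently shaken storage by their fresh values. Unless drift is small beside the effect sought, arrange fresh measurement.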